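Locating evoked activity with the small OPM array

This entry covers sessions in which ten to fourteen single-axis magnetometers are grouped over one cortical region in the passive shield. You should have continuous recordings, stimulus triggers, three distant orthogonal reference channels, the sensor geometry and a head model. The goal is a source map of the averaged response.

1. Filter, exclude bad channels and regress out the references. A faulty channel would contaminate the others in the next step.
2. Apply first-order homogeneous field correction by default, since regression can leave substantial interference. Multiply the data by M = I − N pinv(N), where N contains one unit orientation row for each of the n sensors.
3. Use ML in place of the lead field L and invert at rank n − 3, because the model must reflect what was removed.
4. Do not abandon the correction because the response shrinks. Sensor amplitudes can drop by half while detectability and localisation improve.
5. Always rerun the same channels and trials uncorrected, and compare SNR = |peak mean − baseline mean| / baseline standard deviation at sensor and source levels. This is the deciding test, because it weighs noise removed against signal lost.
6. Adopt the correction if SNR is higher across participants and the maximum makes anatomical sense. Support comes from one system using minimum-norm estimation, so test with your own inverse method. Beamformers may not benefit, and quiet recordings may suffer.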